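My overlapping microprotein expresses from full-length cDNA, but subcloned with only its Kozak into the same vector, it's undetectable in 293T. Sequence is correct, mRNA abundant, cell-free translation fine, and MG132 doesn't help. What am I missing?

Probably the native upstream sequence. Without it, ribosomes can scan past an internal start in cells even when cell-free translation works. Not every ORF needs it, so test by restoring everything from the transcript's 5′ end, with and without upstream ATGs mutated. The ATG-free version may yield more. Compare by plasmid transfection, since extracts can reverse the ranking.

Cryptic splicing could also remove the start or tag, which qPCR can miss. Run RT-PCR across the whole transcript, with plasmid and no-RT controls, and sequence the products. If it is spliced, recode the sites synonymously.

Otherwise, the microprotein may need the main-frame protein for stability, so cotransfect that and lyse directly in SDS buffer. A larger band from the full cDNA than from cell-free translation would suggest you trimmed off the true start.

The full-length clone remains your fallback. To separate the two products' functions, add a main-frame stop that is silent in the microprotein's frame.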